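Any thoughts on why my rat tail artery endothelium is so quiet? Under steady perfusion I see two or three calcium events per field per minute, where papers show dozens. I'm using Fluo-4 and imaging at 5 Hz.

My best bet is that you're comparing resting endothelium with stimulated or differently analysed preparations. A few events per minute can be normal under gentle perfusion. The quickest test is to add 1 µM acetylcholine while recording: a brisk response in most cells points to the first two explanations below, and a weak one to the last two.

1. There may be little stimulus. Bath perfusion often produces almost no shear, so check the papers' shear, agonists and temperature. Try 30 to 100 nM acetylcholine if you need ongoing activity.
2. Your analysis may miss local events, which vanish in whole-cell or whole-field averages. Use F/F₀ in regions a few microns across, and compare rates per cell, since field sizes vary. Your 5 Hz catches waves, but brief events may need 20 Hz or more.
3. Loading may be off. Dim cells suggest poor loading or leakage, while bright, sluggish ones suggest overloading. Try 5 µM dye with 0.02% Pluronic for 30 minutes at 37 °C, wash for 20 minutes, and keep illumination low. Cal-520 is a good fallback for small signals.
4. The endothelium may be damaged. Look for gaps and permanently bright cells, avoid stretch and bubbles, and image away from cut edges.

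If the cells stay quiet under adequate shear and you cull with pentobarbital, compare a few rats killed with CO₂. Some formulations, such as Pentoject, can silence carotid flow responses despite washing, while acetylcholine still works. Whether this happens in tail artery is uncertain.

If acetylcholine works and neither these checks nor faster, finer analysis changes much, accept the low rate as your baseline, especially if those papers used mesenteric arteries.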